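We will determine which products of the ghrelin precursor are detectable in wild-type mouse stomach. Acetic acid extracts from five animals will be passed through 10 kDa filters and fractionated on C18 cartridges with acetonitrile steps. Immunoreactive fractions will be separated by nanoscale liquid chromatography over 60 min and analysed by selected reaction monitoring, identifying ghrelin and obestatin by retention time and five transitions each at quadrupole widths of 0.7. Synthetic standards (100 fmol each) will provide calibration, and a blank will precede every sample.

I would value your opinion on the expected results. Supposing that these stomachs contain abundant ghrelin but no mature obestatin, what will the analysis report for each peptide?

The analysis should report ghrelin as present in all five stomachs and obestatin as not detected.

Ghrelin, at about 3.3 kDa, is soluble in acetic acid, passes a 10 kDa filter and is retained on C18. Its immunoreactive fractions should give a strong peak, with all five transitions coeluting at the retention time of the matching standard. Obestatin, at about 2.5 kDa, will give such a peak in the standard run, but the tissue fractions will not. Even if an obestatin antibody responds to a longer precursor fragment, that fragment has a different mass and will not be identified as the mature peptide.

Stomach extract contains many other peptides, so it is reasonable to ask whether one could pass for obestatin. It would have to enter the same cartridge fraction, elute at the same point in a 60 min separation, fall within the 0.7-wide precursor window, and yield all five selected fragments. A stray peak in one or two transitions is quite possible, but it would fail your identification criteria, and a coincidental match in all five is very unlikely. The blank before each sample would also reveal carryover from the synthetic standards.

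The design is therefore suited to the question. The result can be stated as abundant ghrelin, with mature obestatin below the detection limit of the assay.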